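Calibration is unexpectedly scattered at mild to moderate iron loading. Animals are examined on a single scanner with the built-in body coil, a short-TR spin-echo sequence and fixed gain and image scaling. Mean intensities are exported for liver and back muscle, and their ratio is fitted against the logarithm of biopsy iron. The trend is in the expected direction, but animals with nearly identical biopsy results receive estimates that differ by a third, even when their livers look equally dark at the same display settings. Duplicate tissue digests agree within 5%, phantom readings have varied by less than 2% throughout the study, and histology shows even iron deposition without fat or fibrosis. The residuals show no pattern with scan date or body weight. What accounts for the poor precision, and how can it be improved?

The likeliest source is the muscle reference. Equally dark livers, good digests and a stable phantom point to the ratio's denominator. With fixed settings there is little scaling variation to cancel, so dividing can add more scatter than it removes, especially at short TR and mild to moderate loading.

Refit your existing data as ln(iron) = a + b × S, where S is mean liver intensity. Compare prediction errors for both fits, leaving out one animal at a time, and keep the ratio only if it does better. Continue the phantom checks, since changes in gain, scaling, scanner, coil or coil loading can invalidate a liver-only calibration.

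Muscle may simply be too weak and variable at short TR, though that explanation is uncertain. Plot the ratio's residuals against muscle intensity, then inspect the muscle regions for fat streaks or a bright histogram tail. If needed, redraw small regions in lean paraspinal muscle on both sides, at a consistent level, and use medians over several slices, blind to biopsy results. Left-right differences suggest shading, which calls for consistent centering. Breathing ghosts along the phase direction call for respiratory gating or swapping that direction.

If you need a reference, recalibrate with a doped water tube fixed beside each animal, or try muscle at TR 1200 ms and TE 12 ms (at 1.5 T). Should the liver values themselves disagree despite looking alike, move to multi-echo R2 or R2* mapping, which needs no reference tissue and is more sensitive to mild loading.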